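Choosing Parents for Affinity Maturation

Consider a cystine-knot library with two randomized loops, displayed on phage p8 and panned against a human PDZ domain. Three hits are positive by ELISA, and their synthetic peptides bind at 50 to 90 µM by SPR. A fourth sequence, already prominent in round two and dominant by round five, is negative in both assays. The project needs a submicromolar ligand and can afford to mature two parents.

Carry the dominant clone forward beside the best confirmed binder. Avidity lets panning detect binding that ELISA and SPR miss, so filtering on those assays can eliminate the most improvable parent.

Test whether a confirmed peptide competes with its phage. Then pan pooled single-position NNK variants, sparing cysteines, with and without target. Evidence for this approach is limited, so abandon the clone if target changes neither recovery nor residue preferences. Otherwise, randomize its untouched loops in separate p8 libraries with the binding loops fixed. Only improved descendants should move to monovalent p3.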